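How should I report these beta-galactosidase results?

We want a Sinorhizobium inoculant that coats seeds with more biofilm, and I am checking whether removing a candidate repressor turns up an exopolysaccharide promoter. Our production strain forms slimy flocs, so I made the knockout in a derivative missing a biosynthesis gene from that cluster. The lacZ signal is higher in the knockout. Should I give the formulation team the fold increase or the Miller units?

First measure the same reporter in your production strain, with and without the repressor. Blocking polysaccharide synthesis can alter how a regulator affects that cluster's promoter, even when all other known regulators are present. Your increase might almost disappear in cells that can actually make the coating.

Grow those two strains alongside your existing two under conditions that give the biofilm. Homogenize each entire culture and check that duplicate aliquots agree. If flocs survive, lyse thoroughly and express activity per total lysate protein for all four.

Then give the team both the fold change and the absolute difference, separately for each background, with the production pair as the headline. The interaction term of a two-way ANOVA on log activity tests whether the fold changes differ. If only the derivative responds, remake the strains to exclude secondary mutations. An effect that persists is background dependent and gives no grounds to promise better coating.

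The evidence for this problem comes from one regulator and promoter, so your backgrounds may agree. Running both will tell you.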